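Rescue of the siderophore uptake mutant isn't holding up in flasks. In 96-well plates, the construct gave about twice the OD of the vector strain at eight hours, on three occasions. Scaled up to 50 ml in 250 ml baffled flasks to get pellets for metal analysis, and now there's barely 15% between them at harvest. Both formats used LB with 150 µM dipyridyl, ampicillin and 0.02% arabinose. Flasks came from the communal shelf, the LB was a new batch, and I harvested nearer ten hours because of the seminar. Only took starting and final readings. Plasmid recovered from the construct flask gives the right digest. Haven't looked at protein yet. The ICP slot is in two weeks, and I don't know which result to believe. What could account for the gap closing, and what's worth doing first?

My best bet is that the flask cultures were less iron limited, so the vector strain no longer needed the transporter. Communal glassware can carry iron, and LB batches vary enough to shift the effective dipyridyl dose. The later harvest comes a close second, because the construct may have plateaued while the vector caught up. Less likely, expression faded as the arabinose was consumed, if your strain can use it. For now, trust the three plate results over one flask run.

Look at your final ODs first. If both approach those in ordinary LB, suspect weak limitation or catching up. Then run one plate comparing old and new LB at 0, 150, 200, 250 and 300 µM dipyridyl, with both strains and the parent. Include medium shaken in a communal flask to test the glassware, and a set with 0.2% arabinose to test induction. Add the plasmid-free mutant without ampicillin and read every six minutes, since an empty vector can occasionally mimic rescue by promoting prophage lysis in the control. If only the vector strain dips early, even without dipyridyl, recheck rescue against an inactive insert.

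Take the best condition into new plastic flasks, or glass soaked overnight in 1 M HCl and rinsed with ultrapure water. Use washed inocula, read hourly and harvest while the strains are still growing at different rates. Check protein only if the gap stays closed.

If flasks still fail after a week, pool wells from several plates. Ask the ICP facility now how much biomass they need, and save some medium from each batch for iron measurement.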